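A worm geneticist would naturally assume that an "excretory cell" promoter works only in that cell. Yet the pgp-12 promoter is also active elsewhere in the embryo. If it is used to restore a missing gene and the hatchlings recover, the excretory cell may get credit for work done by other tissues.

Similarly, the mouse line Aldh1l1-CreERT2 is known for deleting genes in astrocytes, but also acts in the Schwann cells of tongue nerves. Effects arising there may be ascribed to the brain. Both tools reach further than their labels suggest once the stage or tissue changes.

**Worked case**

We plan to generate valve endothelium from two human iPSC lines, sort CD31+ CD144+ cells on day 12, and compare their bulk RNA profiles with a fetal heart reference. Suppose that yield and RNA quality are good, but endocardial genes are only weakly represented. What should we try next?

Before changing growth factors, ask who else passes the gate, since everything selected contributes to the result. The antibody pair corresponds to the genetic drivers, and vascular endothelium to the overlooked tissues. Its RNA dilutes endocardial transcripts, so a useful protocol could be abandoned as a failure.

Geneticists may need another driver, but here the existing selection can be narrowed. Within live CD144+ singlets, collect LEPR+ CLDN5− cells, which include valve and chamber endocardium, and put vascular CLDN5+ cells in a separate tube. Do not narrow it with NPR3, which marks chamber cells but misses valves. Choose antibodies that bind outside the cell, because one against CLDN5's cytoplasmic tail makes every live cell look negative. Sequence again only once pilot qPCR shows CDH5 in both fractions and more ADGRG6 and TMEM108 in the endocardial one.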